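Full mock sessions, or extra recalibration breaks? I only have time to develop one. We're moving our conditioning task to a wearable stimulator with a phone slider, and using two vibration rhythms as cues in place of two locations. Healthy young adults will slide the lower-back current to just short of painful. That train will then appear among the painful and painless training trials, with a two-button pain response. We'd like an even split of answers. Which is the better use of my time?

Run the mock sessions. In this sort of conditioning, a train self-set just below threshold is reported as painful about three times in four, even with recalibration between blocks. Extra breaks won't tell you whether your split is right.

Have the software deliver the final train among the real cues and training trials, then count "painful" presses in each block. Aim for about half, averaged over both rhythms. If you get far more, try two pulses or a lower slider target. Neither is guaranteed, so repeat the mock session, and launch once the split holds.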